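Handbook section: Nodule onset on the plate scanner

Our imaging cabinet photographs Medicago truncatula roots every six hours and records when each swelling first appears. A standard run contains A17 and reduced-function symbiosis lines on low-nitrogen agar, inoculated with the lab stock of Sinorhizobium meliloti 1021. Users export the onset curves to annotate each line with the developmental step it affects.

Each curve arises from a plant and a bacterium developing together, so it reflects both. A suboptimal partner such as 1021 can delay a weak mutant by days without visibly shifting A17. More frames or plates only measure that pairing more precisely.

1. Plate every genotype with 1021 and, separately, S. medicae WSM419 at the same density. This matters most, because a highly compatible partner can uncover later defects hidden by a slow start.
2. Intermix the plates, so that shelf position cannot mimic a strain effect.
3. Score primordia, white nodules and pink nodules by microscope at roughly 4, 10 and 18 days, because onset alone misses maturation.
4. Calculate mutant minus A17 for each strain and test the genotype-by-strain interaction. This separates a general strain effect from a change in the mutant's defect.
5. Annotate the allele with shared defects and label the others strain-dependent. For single-strain runs, record the strain and leave the stage unassigned.

Evidence for this effect is narrow, so use the paired plates to judge its size in each line.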